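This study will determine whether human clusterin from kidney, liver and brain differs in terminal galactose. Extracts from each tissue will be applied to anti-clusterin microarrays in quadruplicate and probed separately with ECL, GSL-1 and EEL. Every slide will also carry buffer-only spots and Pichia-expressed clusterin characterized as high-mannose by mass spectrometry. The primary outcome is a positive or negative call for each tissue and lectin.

We will not presume the Pichia protein negative. All three lectins can bind such material, with ECL and GSL-1 signals sometimes surpassing galactosylated forms, so a threshold based on it could conceal positive tissues. Because experience differs among laboratories, we will measure its binding against buffer-only spots. Thresholds will equal the mean plus three standard deviations of tissue clusterin wells digested with PNGase F, once removal of its N-linked glycans and equal capture are verified. Positive calls must exceed threshold and fall after digestion, relative to mock treatment. Assigning galactose will additionally require galactosidase sensitivity or mass spectrometry.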